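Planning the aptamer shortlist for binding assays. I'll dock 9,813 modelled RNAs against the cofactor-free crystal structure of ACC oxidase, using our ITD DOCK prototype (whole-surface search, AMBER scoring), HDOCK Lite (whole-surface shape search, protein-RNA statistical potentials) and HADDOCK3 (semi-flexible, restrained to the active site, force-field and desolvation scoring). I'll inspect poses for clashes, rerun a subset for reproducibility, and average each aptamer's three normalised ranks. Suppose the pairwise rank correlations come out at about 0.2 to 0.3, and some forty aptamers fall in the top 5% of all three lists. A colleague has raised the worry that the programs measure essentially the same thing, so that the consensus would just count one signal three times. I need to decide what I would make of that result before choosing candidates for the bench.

I'd first ask what redundancy would look like. The programs share input structures and all reward good contact, so it is plausible. But one signal counted three times should give correlations of roughly 0.8 or more and hundreds of shared leaders. Correlations of 0.2 to 0.3 mean only about 4 to 9% shared rank variance per pair, which fits their different searches and scoring functions.

Each top 5% contains about 490 aptamers. Complete independence would put about one in all three, and these correlations would give very roughly ten to twenty. Forty shows extra agreement at the top, but is still only 8% of each list.

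Could that agreement simply reflect longer RNAs making more contacts? It could contribute if lengths vary widely, and plotting rank against length would show it. Or could the disagreement be mere sampling noise? Stable ranks in the reruns would argue against that.

I'd conclude that the colleague's worry isn't supported: the rankings are largely distinct, and averaging them is reasonable. I'd take the forty forward, prioritising by mean rank, clean poses and sequence diversity. They remain predictions from modelled RNAs and a cofactor-free protein, and the binding assays will establish which really bind.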